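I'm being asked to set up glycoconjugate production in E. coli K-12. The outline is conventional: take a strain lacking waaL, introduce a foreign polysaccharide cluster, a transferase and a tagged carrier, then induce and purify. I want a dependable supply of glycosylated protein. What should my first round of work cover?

My first decision is whether this host is good enough. It's tempting to ignore its remaining O-antigen genes, since K-12 makes no O-antigen. But in W3110 ΔwaaL, wbbH-wbbL suppresses PglL glycosylation with Klebsiella O2, and deleting the block can raise the modified share from about a tenth to about nine tenths. On the other hand, PglB puts Francisella O-antigen on most of its CmeA carrier with those genes intact. Too much differs between those systems for me to predict mine from the transferase alone, so I'll measure.

1. I'll induce the complete system in the waaL-only host, alongside a control lacking the transferase.
2. I'll run whole-cell lysates on an anti-tag Western, with no saturated bands. Glycosylated carrier should form a ladder above the unmodified band, and the control should lack it.
3. I'll calculate conversion as ladder signal divided by total carrier signal. This number decides whether I do any strain engineering.
4. If it's low, I'll confirm that the cells are making the foreign polysaccharide. Without that supply, the transferase has nothing to attach.
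5. If the glycan is there, I'll delete the five genes from wbbH through wbbL, which takes one more lambda Red knockout. For PglL and O2 in W3110, this works with more than one carrier. For another glycan, transferase or lineage, it's worth a try, but I can't count on it.
6. I'll grow mutant and parent together and compare conversion and yield per litre. The gain in total sugar in flasks rests on anecdote, so I want my own figures.
7. If conversion remains low, I'll look first at glycan supply and transferase expression. Weakly expressed PglB, for instance, glycosylates hardly anything.

So I'll book the blot before ordering knockout primers. If most carrier is glycosylated, I keep the host. If little is, despite glycan synthesis, I make the deletion and bank the better strain.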